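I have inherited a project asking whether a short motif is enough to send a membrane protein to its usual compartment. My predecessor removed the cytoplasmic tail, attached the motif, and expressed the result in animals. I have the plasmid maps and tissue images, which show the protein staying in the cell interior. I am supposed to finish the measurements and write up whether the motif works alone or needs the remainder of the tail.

It is tempting to write that the tail is indispensable. But a cut flush with a transmembrane helix often discards the lysines or arginines that seat it, following the positive-inside rule. The protein could then stay in the endoplasmic reticulum (ER) with a perfectly good motif. Replacing the whole tail would not tell me which part mattered.

First, I will mark the helix's cytoplasmic end on the maps. If the basic flank survives, I need to look for other folding or export problems.

If it is gone, the decisive experiment is a set of four: the bare truncation, the truncation with the motif, with the native basic residue, and with both. Neither addition may do much alone, so I must test the pair. Rescue confined to the pair would suggest that the junction hid the motif's activity. A neutral residue in the same position will distinguish charge from spacing.

Amphipathic helices and lipid anchors go back in separate constructs. Everything gets a small tag at the opposite terminus, because a fluorescent protein at the cut might stabilize it and hide retention.

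For each cell, I will subtract background and divide destination signal by whole-cell signal, then average within each animal. I need full-length, untargeted and ER-resident references. Some compartments receive membrane proteins by default, so beating only the ER reference does not establish targeting.

Imaging cannot separate ER from adjacent plasma membrane. If the protein is glycosylated, I will test endoglycosidase H resistance, with PNGase F showing complete deglycosylation.

Finally, I will repeat this in animals lacking the endogenous protein and remeasure the references, since more than half of an apparent rescue can disappear there.

This reasoning rests on partial rescue of one receptor, with anchoring inferred from localization. Until my constructs are tested, I will report sufficiency as unresolved and name the missing residue as a possible cause.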